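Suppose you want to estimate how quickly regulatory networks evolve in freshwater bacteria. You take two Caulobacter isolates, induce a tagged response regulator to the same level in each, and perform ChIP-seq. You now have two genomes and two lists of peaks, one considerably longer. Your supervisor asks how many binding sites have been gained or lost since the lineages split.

Before you count, ask whether a peak could disappear without its DNA changing. It could. Identically grown strains can differ about fivefold in how much of the regulator is phosphorylated. And don't assume the longer list marks the more active protein. With less phosphate, some regulators let go entirely, while others weaken at promoters and turn up elsewhere. Either isolate could be hiding sites that you would score as evolutionary losses.

So run both isolates at a low dose and at about four times that dose, with replicates and controls. Measure the phosphorylated fraction in every condition on Phos-tag gels. Hold your thresholds constant, and call a site conserved if both isolates show it, whichever dose it takes.

Now plot enrichment site against site, with promoters in one panel and everything else in another. Do weak peaks over identical DNA climb with induction in the less phosphorylated isolate? That suggests an activity difference.

The evidence here is limited, and labs disagree. Check which sites shift in a kinase-deficient mutant before you estimate any turnover.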